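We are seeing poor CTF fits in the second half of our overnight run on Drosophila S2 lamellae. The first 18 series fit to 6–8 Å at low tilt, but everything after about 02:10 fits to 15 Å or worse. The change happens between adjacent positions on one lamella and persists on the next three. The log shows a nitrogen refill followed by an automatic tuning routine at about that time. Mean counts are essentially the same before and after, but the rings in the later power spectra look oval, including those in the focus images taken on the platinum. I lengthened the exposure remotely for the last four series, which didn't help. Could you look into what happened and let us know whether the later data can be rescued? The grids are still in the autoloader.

My best bet is that the automatic tuning applied a bad objective stigmator correction, perhaps because it ran while the column was still vibrating from the refill. Oval rings on the platinum point to the optics, and unchanged counts argue against thickness. Astigmatism is correctable, so the later data are probably recoverable. Your fitting program may simply be restraining it to small values.

I'd work through it in this order:

1. Compare the stigmator and beam tilt values before and after 02:10, and look at any saved tuning images. A jump in the stigmator would largely settle it.

2. Refit a few later low-tilt images. In CTFFIND4, remove the astigmatism restraint, enable the exhaustive search, widen the defocus range and start with about 30 to 8 Å. A consistent astigmatism magnitude and angle across lamellae, with fits returning towards 6–8 Å, confirms the diagnosis. The platinum images provide an independent estimate if taken with the same optics.

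3. If that works, refit all the later series and regenerate the CTF-corrected tomograms and particles. Check that both defocus values and the angle carry through, then refine the CTF during averaging.

4. If rings remain weak in one direction, inspect the frames for drift or vibration. Redoing motion correction may help, but blur within frames is permanent. Such series may still serve for segmentation and particle localisation.

5. Keep the later data in a separate optics group. If the routine also changed beam tilt, the resulting coma won't show in the ring fits and may need refining at high resolution.

Leave the grids cold in the autoloader. Before collecting more, restore the earlier settings, correct astigmatism and coma on carbon or a cross grating, and take one test series at the original exposure. Use fresh positions, and update the dose weighting for the four longer exposures. For future runs, disable unattended tuning or schedule it on carbon well clear of refills.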